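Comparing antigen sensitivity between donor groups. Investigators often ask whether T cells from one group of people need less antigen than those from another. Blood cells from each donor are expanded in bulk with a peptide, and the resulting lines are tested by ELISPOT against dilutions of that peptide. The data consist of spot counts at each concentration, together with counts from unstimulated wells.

Each count sums the responses of many clones. The half-maximal concentration (EC50) follows the majority, so a highly sensitive minority may show only as a low-dose tail. Therefore, dilute about five logs below the midpoint, typically to 10 pM. Decide beforehand to compare, by Mann–Whitney test, each line's lowest concentration still giving twice background before subtraction. Larger responses also lower this endpoint, so confirm that backgrounds are similar and that tails survive scaling each curve to its maximum. Evidence for such tails is limited; repeat some titrations and report EC50 alongside.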